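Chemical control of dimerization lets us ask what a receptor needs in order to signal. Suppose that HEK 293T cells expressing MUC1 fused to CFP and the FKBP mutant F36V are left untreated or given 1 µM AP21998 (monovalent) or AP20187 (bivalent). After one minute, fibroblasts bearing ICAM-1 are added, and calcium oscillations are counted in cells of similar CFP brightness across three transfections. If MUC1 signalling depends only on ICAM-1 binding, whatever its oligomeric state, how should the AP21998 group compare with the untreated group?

AP21998 occupies the engineered pocket of one F36V domain and cannot bridge two. It may therefore leave the fusion's association unchanged or reduce it, but under the stated hypothesis neither outcome affects signalling. It binds inside the cell, leaving the extracellular ICAM-1 binding region available. Any difference from untreated cells would have to come from some other action of the treatment.

The most plausible candidate is binding to the cells' own FKBPs, some of which associate with calcium release channels. However, both ligands carry a bulky substituent that fits the cavity created by F36V and clashes with the wild-type pocket, weakening binding by roughly two to three orders of magnitude. Some occupancy at 1 µM is possible, but changing oscillation counts would require substantial disturbance of channel regulation within minutes. The ligands also lack the surfaces through which FK506 and rapamycin inhibit calcineurin and mTOR. A meaningful effect in either the HEK cells or the fibroblasts is therefore unlikely.

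The solvent is the other difference between the groups. Dilution from a typical millimolar stock leaves roughly 0.1% ethanol or DMSO, ordinarily too little to alter these responses, and a matched vehicle addition would cover both this and any brief pipetting transient. Illumination, the CFP tag and mechanical contact from settling fibroblasts are shared across groups, while matching CFP brightness keeps receptor expression comparable. One minute might not give full ligand occupancy, but incomplete occupancy cannot create a difference when oligomeric state is irrelevant.

The AP21998 group should thus show about the same ICAM-1-triggered calcium oscillations as the untreated group, as should the AP20187 group. A reproducible reduction with AP21998 would count against the binding-only hypothesis and point to a role for MUC1 self-association.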